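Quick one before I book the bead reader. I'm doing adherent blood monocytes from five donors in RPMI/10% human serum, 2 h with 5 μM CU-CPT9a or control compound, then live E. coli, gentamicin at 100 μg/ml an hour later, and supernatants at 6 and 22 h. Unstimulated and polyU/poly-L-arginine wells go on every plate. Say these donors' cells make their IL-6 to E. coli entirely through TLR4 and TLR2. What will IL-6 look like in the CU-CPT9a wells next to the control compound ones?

The thing that catches my eye is that the E. coli are live. Monocytes can detect RNA from phagocytosed bacteria through TLR8, which is what CU-CPT9a blocks, so there is a possible route to an effect. It would only matter if TLR8 contributed to the IL-6, though, and you've specified that TLR4 and TLR2 account for all of it. CU-CPT9a stabilises the resting TLR8 dimer and is selective enough that 5 μM should leave those two receptors working. Gentamicin won't change that, since killed bacteria still supply LPS and lipoproteins, and both arms receive it.

So expect essentially the same IL-6 with CU-CPT9a as with the control compound, well above unstimulated at 6 h and generally higher by 22 h. Donors may differ severalfold, so compare within each donor, where the ratio should sit near one. In the polyU/poly-L-arginine wells, CU-CPT9a should cut IL-6 to near background, confirming that the inhibitor was active. Go ahead and book the reader.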